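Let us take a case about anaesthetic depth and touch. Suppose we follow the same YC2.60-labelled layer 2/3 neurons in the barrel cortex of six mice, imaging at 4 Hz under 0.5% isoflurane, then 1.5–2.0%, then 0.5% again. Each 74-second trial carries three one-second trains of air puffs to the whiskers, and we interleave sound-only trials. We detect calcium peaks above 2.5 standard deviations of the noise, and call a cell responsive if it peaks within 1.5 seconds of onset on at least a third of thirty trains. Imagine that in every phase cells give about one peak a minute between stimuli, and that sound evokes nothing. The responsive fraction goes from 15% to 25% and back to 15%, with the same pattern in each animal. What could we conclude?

The obvious reading is that deeper isoflurane brings more neurons into the whisker response. We might wonder, though, whether spontaneous peaks falling inside our window could supply the extra responders.

At one peak a minute, the chance of a peak in any 1.5-second window is roughly 2.5%. Over thirty trains we expect about 0.75 accidental hits per cell, and we require ten. With roughly independent trials, the probability of a cell qualifying by luck alone is a few in a billion. The spontaneous rate is also the same in every phase, so the small help it gives a borderline cell is equal at both depths. Chance cannot produce a rise of ten percentage points.

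The silent sound-only trials tie the responses to the puffs reaching the whiskers, and the return to 15% in each mouse argues against drift or accumulating sensitisation. We can conclude that deepening isoflurane from 0.5% to 1.5–2.0% reversibly raises the fraction of these layer 2/3 neurons responding reliably to whisker stimulation from 15% to 25%.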